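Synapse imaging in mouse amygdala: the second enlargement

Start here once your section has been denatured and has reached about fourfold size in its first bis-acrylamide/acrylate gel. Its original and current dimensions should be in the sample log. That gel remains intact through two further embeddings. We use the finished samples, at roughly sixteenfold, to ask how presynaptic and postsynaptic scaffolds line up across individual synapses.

1. Deactivate the existing gel before adding any monomer. Use 0.2% each of ammonium persulfate and TEMED in pure water, with mild shaking for 2.5 hours at 37 °C. This spends the network's leftover vinyl groups. Rinsing alone leaves them available to link successive gels, which may distort the synapses during swelling.
2. Rinse in water twice for 30 minutes, first at 37 °C and then at room temperature, so the next solution stays liquid while soaking in.
3. Stain, restore full size in water, and embed in neutral acrylamide, which resists shrinkage in ionic monomer.
4. Deactivate and rinse a second time, since the new network also has reactive ends. Make sure the stain survives.
5. Introduce and polymerize the final swelling gel, then expand in water. As a scale check, bassoon–SHANK2 separation divided by your measured expansion should be near 150 nm.
6. On your first run, include a neighboring section without deactivation and compare size, distortion and fine processes. The gain is uncertain and may be small for your formulation.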